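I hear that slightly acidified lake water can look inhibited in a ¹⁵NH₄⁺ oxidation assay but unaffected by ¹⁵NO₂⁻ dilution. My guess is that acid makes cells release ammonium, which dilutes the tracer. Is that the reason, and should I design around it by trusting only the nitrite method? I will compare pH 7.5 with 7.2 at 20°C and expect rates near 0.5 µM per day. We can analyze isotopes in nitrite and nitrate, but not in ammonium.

The mismatch is real in at least one lake where bacteria predominate among ammonia oxidizers. Rates using the initial ammonium label fraction drop 10–15%, and nitrite dilution rates do not. Your explanation is possible but has not been demonstrated. There could instead be a slight true slowdown that the nitrite method hides, since it counts all new unlabeled nitrite as ammonia oxidation, even any made from nitrate. Plan for disagreement without assuming either assay is right.

The direct test of your idea would be measuring ammonium concentration and labeling at the beginning and end, then recalculating with each treatment's mean fraction. Since you cannot, use paired bottles, which doubles their number but is workable at your expected rate.

At each pH, add 1 µM ¹⁵NH₄⁺ with 1 µM unlabeled nitrite to one series, and 1 µM ¹⁵NO₂⁻ with 1 µM unlabeled ammonium to another. Sample at roughly 0, 5, 17 and 30 hours for the concentrations and ¹⁵N fractions of nitrite and nitrate. Work out the acidified-to-control rate ratio for each method. If both fall, write that the decrease is supported. If only one does, write that the effect is unresolved.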